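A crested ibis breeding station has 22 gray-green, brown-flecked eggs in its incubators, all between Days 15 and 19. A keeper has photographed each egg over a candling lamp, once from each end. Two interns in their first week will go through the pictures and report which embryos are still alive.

**1. What should the interns examine?**

They should check the air cell's border in the blunt-end picture. A sharp border suggests life, while a blurred one suggests death or infertility.

**2. Why not require blood vessels?**

Colored, flecked shells can hide vessels and blood rings, so living embryos could be called dead. The air-cell border is easier to see, and it blurs as dead contents break down.

**3. Does blurring justify discarding an egg?**

No. Evidence is limited, and the cue is untested on its own. An experienced keeper must candle the egg again first.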